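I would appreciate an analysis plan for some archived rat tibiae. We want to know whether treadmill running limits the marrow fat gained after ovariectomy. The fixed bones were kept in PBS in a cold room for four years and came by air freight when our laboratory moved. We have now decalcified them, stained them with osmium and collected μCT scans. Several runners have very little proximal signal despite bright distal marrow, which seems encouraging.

Base your proximal and total comparisons only on tibiae whose cortex you have confirmed is unbroken. In mice, long-archived bones that have travelled by air can rupture proximally and shed marrow while retaining their distal fat. Such damage would look just like your hoped-for exercise benefit. The evidence is limited and does not establish the cause or the risk in rats, so check your own material.

Have a colleague who does not know the groups examine all transverse slices before segmentation, with the faint cortex clearly displayed. They should record a rupture where the wall is split and marrow is missing or leaking. Low signal alone could be real leanness.

Compare rupture frequency between runners and sedentary rats. Then apply a single threshold within the cavity and multiply voxel count by voxel volume, measuring from the growth plate to the tibia-fibula junction and separately below it.

Within each treatment, plot ruptured beside intact bones. If distal values agree and that region is undamaged, retain them. If no runner's bone is intact, their proximal and total values are lower bounds and cannot demonstrate fat reduction.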